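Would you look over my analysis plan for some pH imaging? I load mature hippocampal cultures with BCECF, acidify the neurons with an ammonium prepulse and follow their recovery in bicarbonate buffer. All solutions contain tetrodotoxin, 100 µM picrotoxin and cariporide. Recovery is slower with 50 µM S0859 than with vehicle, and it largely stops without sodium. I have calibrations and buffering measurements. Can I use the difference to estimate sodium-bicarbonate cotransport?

Neuronal data obtained with S0859 can reflect two actions, because at 50 µM it can abolish GABA-A responses as well as inhibit cotransport. That matters when the readout depends on working GABA-A receptors, as network firing does. Your solutions all contain picrotoxin, so those receptors are already blocked in both groups, and losing their current cannot explain the slower recovery. Go ahead with your comparison.

Convert the fluorescence ratios to pH and measure recovery slopes at the same intracellular pH in each condition, since transport rates depend on how acidic the cell is. Calculate acid extrusion as J = β × dpH/dt, where β is total buffering capacity, including the bicarbonate contribution. Subtract the flux in S0859 from the flux in vehicle. Average the neurons within each coverslip, and base your uncertainty on independent culture preparations.

Report the difference as the S0859-sensitive flux. Given the sodium dependence, and with cariporide suppressing sodium-proton exchange, it is a reasonable pharmacological estimate of cotransport. List the bath blockers in your methods as usual.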